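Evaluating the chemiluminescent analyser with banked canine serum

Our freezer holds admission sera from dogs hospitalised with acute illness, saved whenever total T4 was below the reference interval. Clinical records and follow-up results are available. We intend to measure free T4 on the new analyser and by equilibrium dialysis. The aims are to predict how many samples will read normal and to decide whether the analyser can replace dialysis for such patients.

1. Set expectations from matching dogs. Ask the dialysis laboratory for its results in sick euthyroid dogs with low total T4 and similar illness severity. The familiar "over 80% normal" includes dogs with normal total T4, which raise the average and are absent from this bank.

2. If only pooled results exist, estimate p = 1 − f/t, where f and t are the fractions with low free and low total T4. This assumes that low free T4 occurs only with low total T4 and that high results are rare.

3. Without local figures, allow for roughly 40% to over 95% normal by dialysis. The evidence is thin and conflicts for unknown reasons, so check with a pilot batch. Do not assume that this range covers the analyser, mild illness, sighthounds or dogs on thyroid-suppressing drugs.

4. Record kits, reference intervals and storage times. Run both methods on the same aliquot, in one laboratory, after one thaw. The same sera can be classified very differently when measurement conditions change.

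5. Establish euthyroidism independently, because low total and free T4 during illness do not prove hypothyroidism. Look for normal results after recovery, two to four weeks after discharge, and list dogs without confirmation separately. That interval may not suit chronic disease.

6. Count one admission sample per dog, since repeats are not independent. Give each method's proportion of normal results with an exact binomial interval.

7. Multiply each lower reference limit by the assay's coefficient of variation near it. Label smaller shortfalls, around 1 pmol/L, as borderline, because imprecision could explain them.

8. Report classification agreement alongside Bland-Altman limits, calculated as the mean difference ± 1.96 standard deviations of the differences. Methods can agree on average yet classify many dogs differently. Assume neither that they are interchangeable nor that dialysis wins every disagreement.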